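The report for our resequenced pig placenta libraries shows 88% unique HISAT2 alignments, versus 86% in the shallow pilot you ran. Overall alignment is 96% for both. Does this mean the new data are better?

Not by itself. Both results are good for pig placenta, and with overall alignment unchanged, about 2% of reads have simply moved into the unique category.

A shift that small can come from longer reads, paired rather than single ends, different trimming, or a different index or settings. Aligning in small chunks can also raise the figure, probably because each HISAT2 process learns fewer splice junctions and misses some alternative placements. That would fit only if each process saw fewer reads than in the pilot. Check too that both reports define unique the same way, since some count concordant pairs and others count individual reads.

If you need a fair comparison, subsample the new FASTQs to the pilot depth with seqtk, using the same seed for both mates, trim to the same length, and run both sets unsplit through the same command. If the gap disappears, it came from depth, length or processing.

The real benefit of resequencing should be more usable counts. Look at reads assigned to genes, genes detected, duplication, and whether each sample clusters with its pilot counterpart. Around 20 to 30 million assigned pairs per sample is comfortable for ordinary differential expression.

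If those look fine, go ahead with the new data. As these are the same libraries, you can also add the pilot counts after processing both identically, but don't treat the two runs as separate replicates.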